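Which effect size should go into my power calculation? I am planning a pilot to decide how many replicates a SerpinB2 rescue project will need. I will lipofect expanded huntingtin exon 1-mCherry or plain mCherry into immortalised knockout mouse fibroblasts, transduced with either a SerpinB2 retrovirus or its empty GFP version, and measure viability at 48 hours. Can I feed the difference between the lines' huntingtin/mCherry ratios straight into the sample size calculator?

The empty GFP vector in your knockout is what catches my eye. In that line, plain mCherry is toxic, whereas cells with SerpinB2 restored tolerate it. Your ratio would cancel the killing common to both plasmids and hide its rescue. The calculator could then demand an enormous experiment for an effect you had divided away.

Add reagent-only wells for both lines to the pilot. Score dye exclusion in all cells, floaters included, without gating on mCherry, and check that both lines transfect similarly and well enough to show a loss. For each plasmid in each independent run, calculate:

Relative viability = viability with plasmid / the same line's viability with reagent alone.

Your rescue effect is the restored line's relative viability minus the empty-vector line's. Work it out for mCherry as well, since protection that extends to the tag should not be described as specific to huntingtin. Then size the project using the huntingtin rescue effect and its between-run standard deviation on this scale.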